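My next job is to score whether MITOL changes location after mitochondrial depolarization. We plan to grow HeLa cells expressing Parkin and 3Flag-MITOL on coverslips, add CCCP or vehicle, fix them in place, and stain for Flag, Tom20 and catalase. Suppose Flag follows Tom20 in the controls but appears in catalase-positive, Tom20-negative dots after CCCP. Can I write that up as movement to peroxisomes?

MITOL's location becomes hard to read when HeLa cells transiently expressing it are broken through a needle without detergent. Much of it then stays in the 20,400 × g supernatant, and calling that a cytosolic pool takes evidence from intact cells. My cells, however, will be fixed whole and never homogenized or spun, so whatever produces that band has no bearing here. A shift from Tom20 to catalase-positive dots means what it appears to mean. I'll score colocalization against the vehicle controls as usual and report relocation to peroxisomes.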